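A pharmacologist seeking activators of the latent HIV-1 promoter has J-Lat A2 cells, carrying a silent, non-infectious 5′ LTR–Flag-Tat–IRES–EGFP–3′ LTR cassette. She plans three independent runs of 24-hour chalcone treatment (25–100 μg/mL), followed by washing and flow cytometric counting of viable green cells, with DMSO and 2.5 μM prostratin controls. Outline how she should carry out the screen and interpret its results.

If a hit later proved false despite good DMSO and prostratin controls, you would ask what else made the cells green. The compound might act elsewhere in the cassette, but the IRES needs a transcript to translate, and the 3′ LTR lies downstream of EGFP. Cryptic transcription would have to be substantial to mimic Tat-amplified expression, so 5′ LTR activation is much likelier.

Those controls also cannot reveal fluorescence from retained chalcone. Most simple chalcones are poorly excited at 488 nm and are unlikely to mimic bright EGFP, though some substituted ones fluoresce. Treating parental Jurkat cells with your hits settles this cheaply.

Run the screen as planned, using log-phase cells, matched DMSO and 25, 50 and 100 μg/mL for 24 hours. Note any precipitate, wash, gate on single cells that exclude a far-red viability dye, and set the green threshold on DMSO. Report percentage positive, intensity and viability, accepting runs in which prostratin responds clearly. A reproducible, dose-related increase in viable green cells, absent from parental cells, indicates activation of the latent promoter. Because this is one integration site with Tat feedback, use another latency model to establish generality and a Tat-free LTR reporter to explore mechanism.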